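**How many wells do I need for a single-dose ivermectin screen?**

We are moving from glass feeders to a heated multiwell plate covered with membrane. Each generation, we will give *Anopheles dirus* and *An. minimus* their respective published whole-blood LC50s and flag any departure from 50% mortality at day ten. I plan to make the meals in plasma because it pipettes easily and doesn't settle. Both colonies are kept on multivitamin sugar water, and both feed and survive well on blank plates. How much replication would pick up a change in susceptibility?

Fix the meal before choosing a sample size, or replication will only make false alarms more convincing. At an identical ivermectin concentration, plasma is less deadly than blood for *An. dirus* and more deadly for *An. minimus*. One colony could look resistant and the other unusually sensitive without either changing. Blank plates can't detect this, and a common correction can't remove it.

Fill the wells with well-mixed fresh whole blood, since both species feed poorly on thawed blood. Dilute your DMSO stock in AB-positive plasma in amber glass, then mix one volume with 99 volumes of blood.

Ongoing vitamins can also mimic resistance in *An. dirus*. Supply 5% multivitamin syrup plus 5% sucrose for the first 48 adult hours only, then 10% sucrose, replacing cotton daily. This avoids most of the shift and may improve control survival, though the evidence is thin, so include a sucrose-only group initially. Feed at 5–7 days, after 16–20 hours on water, and return engorged females to sucrose.

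Finally, establish each colony's own LC50 on the plate, and use the variation between runs to set your replication.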